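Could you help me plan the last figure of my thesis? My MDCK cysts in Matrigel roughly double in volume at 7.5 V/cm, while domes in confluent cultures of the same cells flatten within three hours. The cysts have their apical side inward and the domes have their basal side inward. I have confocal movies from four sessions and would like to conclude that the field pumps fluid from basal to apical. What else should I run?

Repeat the dome experiment with migration stalled, because the sign will probably flip. The field makes the surrounding monolayer crawl, which may open the rim and drain the dome. Further untreated sessions would reproduce that effect.

Find the LY294002 dose that stops flat sheets at your field. Partial PI3K inhibition at about 25 µM should do it, whereas 50 µM can send them backward. Peel off silicone stencils, pretreat for an hour and keep perfusing that dose.

Cross field or sham with drug or vehicle. Image domes and their neighbors in 1 µm slices every ten minutes, for one hour before, four during and three after stimulation. Normalize to baseline volume.

With volumes hidden, set one speed cutoff from the shams. Judge transport only where the surroundings pass it, against drug-treated shams, and show moving domes separately. Check that ouabain reduces any swelling.

I expect your stationary domes to fill like your cysts, which would contradict basal-to-apical pumping. The evidence covers just one line and one inhibitor, so report direction only.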